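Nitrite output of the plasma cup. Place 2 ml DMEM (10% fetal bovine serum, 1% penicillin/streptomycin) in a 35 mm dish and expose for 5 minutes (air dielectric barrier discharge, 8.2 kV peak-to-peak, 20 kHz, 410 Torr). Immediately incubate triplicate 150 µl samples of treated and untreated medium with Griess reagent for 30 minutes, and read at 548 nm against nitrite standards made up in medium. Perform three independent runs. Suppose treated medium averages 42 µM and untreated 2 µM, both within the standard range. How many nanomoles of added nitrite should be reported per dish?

Subtracting untreated from treated medium gives 40 µM added nitrite. Since 1 µM equals 1 nmol/ml, the 2 ml in the dish contains 40 × 2 = 80 nmol of added nitrite. The 150 µl sample volume does not enter this calculation.

Serum protein can affect Griess readings by adding turbidity or altering colour yield, which raises the question of whether the rise is an artefact. However, treated medium, untreated medium and standards all contain the same serum. Its background cancels in the subtraction, and its effect on colour yield is built into the calibration. To mimic this result, five minutes of plasma would have to alter the protein enough to create absorbance at 548 nm equivalent to 40 µM of strongly coloured azo dye. Protein oxidation gives no comparable colour, whereas air discharges readily make nitrogen oxides that dissolve to form nitrite.

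The rise can therefore be taken as real. Report 80 nmol of added nitrite per dish per 5 minute exposure, with the standard deviation across the three runs.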